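Chick retina is cut into small pieces so that electrodes can record its responses to light. Corners tend to launch a wave of depolarisation that silences the piece, probably through slight injury that mouse retina tolerates. A routine preparation can thus disable sensitive material before measurement begins.

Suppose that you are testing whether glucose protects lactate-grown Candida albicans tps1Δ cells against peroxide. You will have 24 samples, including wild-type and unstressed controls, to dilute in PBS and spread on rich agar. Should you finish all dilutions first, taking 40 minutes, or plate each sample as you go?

Either way, fragile cells undergo handling that may damage them unnoticed. Dilution matches the cutting, and the mutant matches the bird tissue: it loses viability in PBS within 20 minutes, apparently by hypoosmotic shock. Counts will be low, and apparent protection could shift either way. The retina needs a different cut, whereas these cells need a different liquid.

Plate as you go, but don't trust speed alone. Normalising to unstressed cells cancels the loss only if every treatment loses the same fraction.

1. Hold each strain and treatment in PBS, growth medium and 1 M sorbitol for 20 minutes, then plate.
2. Divide each count by that from medium.
3. Unless it recovers poorly, use sterile 1 M sorbitol for all dilutions and washes, controls included.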